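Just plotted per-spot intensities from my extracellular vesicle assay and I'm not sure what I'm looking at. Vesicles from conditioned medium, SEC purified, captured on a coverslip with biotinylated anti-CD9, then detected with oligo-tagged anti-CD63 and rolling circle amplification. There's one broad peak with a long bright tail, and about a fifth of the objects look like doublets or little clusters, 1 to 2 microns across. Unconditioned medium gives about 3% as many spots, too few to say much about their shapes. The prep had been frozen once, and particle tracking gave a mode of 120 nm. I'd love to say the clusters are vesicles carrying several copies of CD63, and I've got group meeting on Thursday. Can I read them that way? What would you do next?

Not yet. Each rolling circle product is roughly 0.5 to 1 micron across, so several on a 120 nm vesicle would usually merge into one brighter spot. Your clusters could be single lobed products, aggregated vesicles or chance neighbours. Even the bright tail is ambiguous, because single products vary widely.

Before Thursday, amplify sparsely immobilised CD63 conjugate without vesicles. Similar clusters would implicate the products or conjugate, so spin the antibody and try 15% PEG 4000 during amplification, which helps products on streptavidin glass form single round spots. That may not carry over to vesicles, so compare with and without. Also dilute the vesicles fivefold: the clustered fraction should fall for chance neighbours but persist for aggregates. If you suspect aggregates, compare an unfrozen prep.

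At group meeting, I'd say you detect CD9-captured, CD63-positive material well above background. Testing for multiple copies comes next, using the same antibody with two differently coloured tags.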